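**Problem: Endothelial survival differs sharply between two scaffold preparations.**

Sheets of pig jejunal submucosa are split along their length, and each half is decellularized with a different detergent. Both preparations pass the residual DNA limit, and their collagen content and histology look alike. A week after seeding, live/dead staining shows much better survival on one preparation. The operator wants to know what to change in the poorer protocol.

**Check first:** Look at offcuts or photographs. This tissue has smooth and wrinkled regions lying side by side, and a lengthwise split can send one into each detergent. Endothelial viability at a week can be tens of percentage points higher on smooth tissue, enough to make the worse detergent win. Matching DNA, collagen and histology do not exclude this.

**Remedy:** If detergent coincided with side, draw no ranking, and repeat before altering the chemistry.

1. Remove the serosa, identify both regions by appearance and photograph them.
2. Cut along their boundary, recording thickness and native DNA.
3. Randomly divide each region from every pig between the detergents.
4. Culture for at least seven days, since early rankings can flip.
5. Calculate detergent A minus detergent B within each region of each pig. Report mean differences with confidence intervals, counting pigs as replicates. Pool regions only if their differences agree.

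**Confirm:** The ranking should hold across pigs and match cell spreading. Evidence on the regional gap is limited, so measure yours by comparing regions under one detergent.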